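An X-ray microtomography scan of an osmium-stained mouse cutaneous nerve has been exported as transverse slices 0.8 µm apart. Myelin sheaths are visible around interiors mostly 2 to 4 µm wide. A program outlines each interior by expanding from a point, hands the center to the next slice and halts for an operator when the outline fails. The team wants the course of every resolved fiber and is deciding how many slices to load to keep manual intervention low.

A seed passed between slices works only if it lands inside the same axon. Its margin is about one inner radius, which for these fibers is a few pixels.

For a straight tube tilted by θ, a step s shifts the center by s tan θ, which usually looks harmless. Real axons also wander and change shape, and their measured centers are imprecise. Failures come from these irregular departures, which the tilt calculation omits. Tomography removes most section misalignment but leaves the axons' own irregularity.

Let p(s) be the stops per axon per slice. Following N axons over length L takes about L/s slices, so the expected total is

T(s) = N × (L/s) × p(s).

Keeping every kth slice therefore gives

T(ks)/T(s) = p(ks)/[k × p(s)].

Skipping reduces corrections only if the stop rate grows less than k-fold. With so little margin, a longer step turns many near misses into failures, and the rate tends to grow faster than that. If doubling the step nearly triples the rate, the total rises by roughly a third. The procedure follows from this.

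1. Convert inner areas on one slice using d = 2√(area/π). If many diameters are below 4 µm, plan to use every slice, even for paths alone.
2. Retain grayscale, since binarizing can breach sheaths, and aim for about ten pixels across each axon.
3. Before dropping slices, follow identical, representative axons through a short length at full, half and one-third sampling, and compare T.
4. Budget from the measured rate. Lacking a pilot, multiply the 0.8 µm total by 1.35 for alternate slices or 1.45 for every third.
5. Propagate the seeds, circle unfillable interiors by hand, and inspect for jumps, abrupt area changes and traces between sheaths.

The multipliers rest on limited light microscopy evidence between 0.8 and 2.4 µm, so step 3 is the check on whether they suit this scanner. Larger axons or a tracker that predicts motion may tolerate wider steps.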